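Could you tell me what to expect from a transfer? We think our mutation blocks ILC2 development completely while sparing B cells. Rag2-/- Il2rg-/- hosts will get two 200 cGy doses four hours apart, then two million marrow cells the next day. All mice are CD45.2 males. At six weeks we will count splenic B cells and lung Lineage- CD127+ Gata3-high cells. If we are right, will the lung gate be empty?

Most people would worry about a failed graft imitating a block, but your B cell count covers that.

I would look instead at the expectation of zero from a readout that is blind to source. Removing one source only brings a signal down to whatever the others supply. Your hosts share the donor's CD45 allele, so their cells could occupy the gate and persuade you to reject a correct hypothesis.

You may therefore see a small population even with a complete block. These mice can retain lung Lineage- CD127+ cells, some Gata3-high, that express neither ST2 nor CD25. Some labs find none, so only your own colony can tell you.

Give two more groups the same irradiation, leaving one untransplanted and giving the other wild-type marrow. Stain everything together and require ST2 and CD25, checking that wild-type recipients fill that gate and untransplanted hosts essentially do not. If you are right, absolute mutant counts there should match the untransplanted ones.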